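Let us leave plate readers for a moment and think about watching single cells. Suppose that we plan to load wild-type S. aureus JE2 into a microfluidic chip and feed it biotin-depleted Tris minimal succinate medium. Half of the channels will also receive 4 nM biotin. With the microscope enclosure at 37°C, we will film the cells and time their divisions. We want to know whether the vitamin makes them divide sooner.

You might expect such precise timing to catch any benefit, but a microscope can only record what happens at the temperature you give it. In shaken cultures of this strain in this medium, 4 nM biotin brings no detectable gain in rate at 37°C. Lower the temperature to 30°C and the supplement shortens doubling time by something like a third. Our warm enclosure risks hiding the very response we came to film.

So we begin with the enclosure at 30°C. Now, the pattern comes from shaken wells, and continuous flow may change it. Results also differ from one laboratory to another. For both reasons, we check it on our own chip.

Wash and dilute one culture, then load three channels without biotin and three with it at each of 30°C and 37°C. Film long enough to cover several generations, remembering that each may take hours. Average the division times within each channel, and compare treatments at the same temperature. If the warm films show nothing, we judge the supplement from the 30°C films.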